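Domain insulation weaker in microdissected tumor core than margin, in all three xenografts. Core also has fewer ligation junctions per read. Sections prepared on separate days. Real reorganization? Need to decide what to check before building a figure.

I shouldn't call this reorganization yet. Fewer junctions per read suggests poorer core libraries, and added background weakens insulation by itself. Three out of three doesn't settle it, since all the cores could share the same damage.

I'll check these in order, starting with the data I have.

1. Does the difference survive matched processing? I'll compare duplicates, dangling ends, trans fraction and contact decay, plus read and insert lengths, which affect junction detection. Then I'll downsample to equal unique cis pairs beyond 20 kb and recompute insulation with 50 kb bins and a 500 kb window. Equal depth doesn't equalize noise, so I'll also add random contacts to the margin to match the core's background. If that reproduces the effect, quality is enough to explain it.

2. Is the core necrotic? This is my leading suspect. I'll check adjacent sections by H&E and TUNEL, and run undigested DNA. Dead areas or degraded DNA would mean redissecting viable core only.

3. Is the margin richer in mouse stroma? I'll align to a combined human and mouse reference and keep unambiguous human pairs, then check for regional copy number differences.

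4. Does preparation day track region? If cores and margins were done on different days, no analysis can separate the two effects. If each pair shared a day, this matters much less. If digestion was done in intact sections, I'll also compare their thickness. MboI can cut poorly in sections thicker than about 10 µm, probably from limited penetration, leaving fewer junctions. That limit applies to fixed liver and may differ in tumors, so I'll digest a thickness series with my restriction enzyme and check it on a gel.

Uniform weakening that tracks library quality would favor an artifact. Changes at the same specific boundaries in all three tumors, with others preserved, would favor biology. A global change in clean libraries could also reflect cell cycle differences, so I'll add Ki-67 staining.

The deciding experiment is viable core and margin from each tumor, cut at the same thickness, processed together with similar numbers of nuclei and sequenced shallowly first to confirm comparable quality. If the difference holds, I'll build the figure with each tumor shown as a pair and the quality metrics alongside.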